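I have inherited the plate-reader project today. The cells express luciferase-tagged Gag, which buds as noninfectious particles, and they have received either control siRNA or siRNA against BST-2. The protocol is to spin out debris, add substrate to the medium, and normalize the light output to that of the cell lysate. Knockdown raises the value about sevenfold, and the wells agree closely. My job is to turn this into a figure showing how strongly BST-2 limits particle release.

I first need to ask what produces the light. Luciferase will glow whether or not it is inside a particle. In control cells, where BST-2 holds particles back, soluble fusion protein or cleaved tag could provide most of the signal in the medium. Neither close replicates nor lysate normalization would reveal that. I should regard sevenfold as a likely lower limit, since a p24 difference of this size can mean something like 20–40-fold in pellets. Experience with p24 differs among labs, though, and I cannot borrow a multiplier for my reporter.

I will pool wells within each condition, set aside input, and ultracentrifuge equal volumes through 20% sucrose. Then I will read input, pellet and remaining liquid in matched buffer and scale each signal to its total volume. They have to balance, because losing the tiny control pellet would flatter the effect.

My figure will show the knockdown-to-control pellet ratio, adjusted for cellular Gag and checked against a dilution blot. I can keep the quick protocol if the pellet contains a similar share of the input in both conditions.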